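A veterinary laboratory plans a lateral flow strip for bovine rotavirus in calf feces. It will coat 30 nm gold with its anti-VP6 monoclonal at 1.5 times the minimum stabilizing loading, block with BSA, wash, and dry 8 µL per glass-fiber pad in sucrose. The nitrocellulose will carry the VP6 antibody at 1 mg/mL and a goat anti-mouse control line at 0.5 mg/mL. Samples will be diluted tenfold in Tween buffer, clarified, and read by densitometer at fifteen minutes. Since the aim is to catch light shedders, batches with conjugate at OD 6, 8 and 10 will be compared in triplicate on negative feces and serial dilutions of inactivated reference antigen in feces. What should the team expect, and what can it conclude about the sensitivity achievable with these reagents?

Using one monoclonal on both sides of the sandwich is reasonable, because VP6 is trimeric and repeated many times on each particle. Fecal interference is possible, but dilution, clarification and standards prepared in feces address it adequately for a first comparison. The blocking, washing and sucrose drying are routine, and washing should remove most free antibody.

The less obvious risk is that conjugate and test line compete for the same epitope, and the conjugate meets the antigen first. Eight microliters of 30 nm gold at OD 6 contains roughly ten billion particles, a large excess over the antigen in a weak sample. Small VP6 assemblies could arrive with their epitopes occupied or shielded, leaving little for the line to capture. Findings on this are mixed across laboratories: extra conjugate weakens the test line in some assays but strengthens it in others. Intact particles may be less affected, so the severity is uncertain and depends partly on what inactivation has done to the reference antigen. The anti-mouse line would remain strong throughout and give no warning.

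OD 6, 8 and 10 span less than a twofold range, and all three may lie on a plateau or beyond the optimum. The likeliest outcome is similar detection limits, perhaps with weaker test lines or more background at OD 10. Triplicates could make that flat result look like a firm limit of the antibody, when less conjugate might perform as well or better.

The team should therefore replace the narrow series with OD 1, 2.5, 5 and 10, keeping the other conditions fixed. At the lowest antigen dilutions, it should also run a few strips with sample first and conjugate afterward, since a clear gain would suggest epitope masking. The best detection limit will describe this format with this reference antigen, without establishing the limit of the reagents or the proportion of lightly shedding calves detected.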